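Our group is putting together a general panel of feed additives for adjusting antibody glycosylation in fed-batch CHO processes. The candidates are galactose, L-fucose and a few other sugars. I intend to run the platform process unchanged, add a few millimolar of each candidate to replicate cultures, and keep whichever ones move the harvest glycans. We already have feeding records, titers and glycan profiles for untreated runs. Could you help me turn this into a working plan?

Make one major change, which is to express each candidate's dose as a share of the sugar you feed and remove that much glucose. With the full glucose supply in place, a few millimolar of a useful precursor may do nothing visible, and you could discard it on very reproducible data.

1. Take the glucose amount per feed, S, from your records, and state whether you are working in mass or moles. For a share f, supply f × S of candidate and (1 − f) × S of glucose. Each amount divided by its stock concentration gives the volume to pipette.
2. Cover a wide span in doubling steps. Use 10, 21, 42 and 83% for galactose, and 8, 17, 33 and 67% for fucose, alongside controls fed only glucose. For blends, initially stay under about 85% in total.
3. Begin on day 4 or 7 of a 14-day process, and continue at all subsequent sugar feeds.
4. Sample for residual glucose, viability and osmolality. A culture that exhausts its glucose needs a smaller f, because habitual top-ups undo the intended proportions.
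5. Work out complex afucosylation by removing high-mannose glycans from the afucosylated total, and only then express it relative to controls.
6. Favor the smallest share that shifts glycans enough at a tolerable titer. For fucose, expect a middle setting, as the upper end can lose around a fifth of your product.
7. Confirm hits in your production line under bioreactor pH control. Effects can grow considerably there, and they differ between lines.

Some sugars, such as lactose, may do about as well by either route. Outcomes across laboratories are also inconsistent, and the evidence does not disentangle glucose competition from dose and timing. Test this yourself with parallel cultures that receive identical candidate additions on top of normal glucose. Any sugar previously rejected on bolus data alone should go back into the panel.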